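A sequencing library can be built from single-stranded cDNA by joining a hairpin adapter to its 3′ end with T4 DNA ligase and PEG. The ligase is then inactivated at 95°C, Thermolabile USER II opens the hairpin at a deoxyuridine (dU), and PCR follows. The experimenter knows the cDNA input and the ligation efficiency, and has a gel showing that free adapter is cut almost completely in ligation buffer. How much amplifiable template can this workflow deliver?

Column-purify the heated ligation before digestion, and cleave in fresh buffer. The reason follows from tracking one molecule, which must be ligated, recovered, opened and recovered again, because closed hairpins amplify poorly:

Usable template = cDNA × ligation efficiency × first recovery × cleaved fraction × second recovery.

Direct enzyme addition makes the first recovery 1, but the cleaved fraction is only about 0.1. The free-adapter gel cannot reveal this, since it does not represent a completed, heated ligation. Cleanup lowers recovery to about 0.9 and raises cleavage to about 0.85. The gain is therefore 0.9 × 0.85 / 0.1, or roughly eightfold, and a second column leaves about 70% of ligated molecules usable.

In practice, dilute a 20 µL ligation to 50 µL, purify on silica that retains short single strands, and elute in 16 µL water. Add 2 µL each of 10× CutSmart and USER II (1 U/µL), incubate for 15 minutes at 37°C, and purify again. Put dU in the stem, where it cuts better than in the loop. These estimates rest on model oligonucleotides, so measure recovery with a product-sized oligonucleotide at your own input.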